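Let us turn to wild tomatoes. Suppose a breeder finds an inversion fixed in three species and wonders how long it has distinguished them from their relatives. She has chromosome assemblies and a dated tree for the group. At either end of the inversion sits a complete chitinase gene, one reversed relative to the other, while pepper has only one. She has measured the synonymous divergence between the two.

Now imagine that the gene doubled in place after pepper branched off, and much later an inversion carried one copy away. It would look as though one event had done both, yet the gene clock would have started long before. So she should date the inversion between the three species' common ancestor and their split from the nearest uninverted relatives. Corrected divergence divided by twice a suitable plant neutral rate gives only an approximate maximum, assuming no later gene conversion. To call that the inversion's age, she needs agreement with the tree and signs of staggered breaks, such as shared spacer and truncated genes.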